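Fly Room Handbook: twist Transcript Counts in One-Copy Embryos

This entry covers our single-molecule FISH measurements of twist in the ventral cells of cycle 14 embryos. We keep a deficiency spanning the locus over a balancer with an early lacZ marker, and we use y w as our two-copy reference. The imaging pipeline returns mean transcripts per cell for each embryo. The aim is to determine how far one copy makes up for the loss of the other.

1. List the other deleted genes. Any that act in oogenesis could change a carrier female's eggs.
2. **Cross deficiency males to y w virgins for the main estimate.** This matches the controls' mothers. Carrier mothers can raise expression of even a zygotic gene, making partial compensation look complete however many embryos you image.
3. Set up the reciprocal cage in parallel, including for key mutants. It measures the parental effect, which a single consistent direction would leave hidden.
4. For each direction, compute R as the one-copy mean over the two-copy mean. Report compensation as 2R − 1, because an uncompensated copy already gives half.
5. Bootstrap both ratios and their difference by embryo, since cells within an embryo are not independent.
6. If the directions agree with useful precision, note that direction matters little. Otherwise, record both and use the estimate from step 2, because its mothers match.
7. Never reuse another stock's correction factor. Evidence for the effect is limited, and each deficiency may shift expression differently or not at all.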